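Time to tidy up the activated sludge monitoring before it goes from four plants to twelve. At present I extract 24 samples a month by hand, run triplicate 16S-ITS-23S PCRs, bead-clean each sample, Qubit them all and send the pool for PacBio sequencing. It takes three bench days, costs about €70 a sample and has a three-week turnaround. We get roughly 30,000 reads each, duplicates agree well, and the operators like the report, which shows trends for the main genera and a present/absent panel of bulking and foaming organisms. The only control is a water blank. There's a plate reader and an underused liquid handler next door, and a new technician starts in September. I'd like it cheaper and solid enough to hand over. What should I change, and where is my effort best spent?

My effort is best spent validating the present/absent panel, since operon profiling can miss abundant genera despite good depth and agreeing duplicates. Not every workflow does, so I'll check mine against short-read 16S or qPCR on the same extracts, including each new plant. Anything missed moves to that assay.

Since 72 samples a month fits one plate, I'll drop to one PCR per sample, quantify with PicoGreen on the plate reader, pool by mass and bead-clean once. Next I'll move magnetic bead extraction onto the liquid handler, keeping the same bead beating. Fuller runs should cut costs further, and I'll keep the depth for rare filaments.

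Each plate gets an extraction blank, a mock and a frozen aliquot of reference sludge containing panel organisms. "Absent" becomes "not detected", with a minimum of perhaps 10,000 reads per sample but no implied abundance ceiling.

Before September, I'll run 24 samples through the old and new workflows to protect the trends and fix the database version. The technician can then test my written protocol on those same samples.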